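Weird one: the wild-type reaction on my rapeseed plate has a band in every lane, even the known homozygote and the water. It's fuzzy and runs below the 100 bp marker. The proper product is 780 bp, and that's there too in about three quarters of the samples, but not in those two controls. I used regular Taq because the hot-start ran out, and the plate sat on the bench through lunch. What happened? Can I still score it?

That's almost certainly primer dimer. Regular Taq is active at room temperature, so the primers extended on each other over lunch. With no 780 bp band in the water or homozygote, there's no sign of contamination.

Yes, score it, counting only the 780 bp band. Three quarters positive is just right for a selfed het. Dimer can outcompete product in weak preps, though, so call a homozygote only if its insertion reaction worked, and retest those you plan to keep alongside a known het.

Until the hot-start arrives, set up on ice, add Taq last and load straight into a block at 95°C. If the dimer persists, lower the primers to 0.2 µM.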